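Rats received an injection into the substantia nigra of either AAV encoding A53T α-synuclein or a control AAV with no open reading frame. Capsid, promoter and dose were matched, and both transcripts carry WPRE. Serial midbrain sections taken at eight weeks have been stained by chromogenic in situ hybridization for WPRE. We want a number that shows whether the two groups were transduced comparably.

Start from how the stain arises. Roughly,

density ∝ genomes delivered × transcription per genome × RNA lifetime.

Density compares delivery only if the other factors match. RNA without an open reading frame probably decays faster or stays in the nucleus. Expect sparse dots from the control and filled cells from synuclein. That gap can outlast both extra control vector and substantial synuclein-induced neuron loss, making a good control look underdosed.

Where labeled cells lie depends much less on RNA per cell, provided that dots are detected. So set the threshold on pilot and uninjected sections to capture single puncta, outline the territory containing labeled cells, and sum across sections:

coverage = territory within the nigra ÷ total nigral area.

Counting positive pixels would bring cell filling back into the answer. To remove RNA altogether, match doses by droplet digital PCR and measure tissue vector DNA in extra rats before degeneration starts.

The evidence supports only a direction, and these safeguards are reasoned rather than validated. Check your own patterns at high magnification with a nuclear counterstain.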